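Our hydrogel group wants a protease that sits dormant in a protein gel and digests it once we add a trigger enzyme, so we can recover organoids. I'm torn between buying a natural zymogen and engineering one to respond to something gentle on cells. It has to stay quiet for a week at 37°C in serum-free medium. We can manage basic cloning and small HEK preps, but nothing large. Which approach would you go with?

I'd buy a natural zymogen, starting with bovine chymotrypsinogen and a little trypsin as the trigger. It is cheap and much less prone to autoactivation than trypsinogen, whereas small HEK preps could struggle to supply enough for routine gels.

1. Check that active chymotrypsin dissolves your gel and spares the organoids, trying 0.1 to 1 mg/mL. It digests native fibrillar collagen poorly.
2. Hold zymogen-loaded gels at 37°C for a week, with and without organoids, since cell proteases may activate it. If cell-free gels soften, pretreat the stock with AEBSF to remove contaminating activity, then dialyse thoroughly.
3. Trigger on day seven with trypsin at about 1:50 by mass, aiming for release within an hour. Rinse first if your medium contains trypsin inhibitor.
4. Stop with soybean trypsin-chymotrypsin inhibitor, wash, and check regrowth.

The main catch is that a 25 kDa zymogen will diffuse out of most gels, so include your normal medium changes in the pilot. If it washes out, tether it or soak it in just before harvest.

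For fibrin, I'd choose plasminogen with urokinase, although organoids may activate it themselves. If the enzyme needn't be embedded, adding dispase or collagenase at harvest is simplest. Engineering becomes worthwhile only if the trigger proves harmful or the cells activate the zymogen early, since a gentler trigger won't make the digestion itself gentler.

If you do engineer one, try trypsinogen with the new site inserted after its intact acidic propeptide, so that cleavage exposes the exact mature N-terminus. Replacing the propeptide can lower both yield and activity after triggering. The effect may vary with the site, so check both in a small prep. Enterokinase can still activate this design.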